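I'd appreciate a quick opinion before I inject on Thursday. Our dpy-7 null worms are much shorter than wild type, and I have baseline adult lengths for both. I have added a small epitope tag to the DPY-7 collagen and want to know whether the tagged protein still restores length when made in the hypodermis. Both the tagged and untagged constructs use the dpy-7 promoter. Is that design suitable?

Yes, go ahead. Collagen promoters become a concern when they drive a Smad, where dpy-7 and rol-6 can fail despite hypodermal activity. There you would favor elt-3 and try adding pharyngeal expression before ruling out the tissue, checking drivers yourself because reports conflict.

Your protein is a cuticle collagen under its own promoter, so that concern does not apply. Establish several lines per construct and measure synchronized adults against their non-transgenic siblings. Similar gains from tagged and untagged DPY-7 indicate that the tag preserves its function in body length.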